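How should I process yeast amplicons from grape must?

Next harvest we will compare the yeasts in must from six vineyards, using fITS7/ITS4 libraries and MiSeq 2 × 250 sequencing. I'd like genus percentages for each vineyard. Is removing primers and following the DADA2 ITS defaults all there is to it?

Add one step at the very beginning: Trimmomatic PE with SLIDINGWINDOW:5:20 on each raw file pair. Then carry on with primer removal and DADA2.

In field ant gardens, reads of the yeast Meyerozyme deteriorate sharply toward their ends and get discarded. Cutting those tails can take Meyerozyma from undetected to most of a sample. The same loss is unproven in must, so treat this as your starting point, and process your lowest-retention samples and one ordinary sample untrimmed too. Genera that surge with trimming were being lost. If long variants disappear, try a gentler cut first. Otherwise, report the trimmed percentages.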